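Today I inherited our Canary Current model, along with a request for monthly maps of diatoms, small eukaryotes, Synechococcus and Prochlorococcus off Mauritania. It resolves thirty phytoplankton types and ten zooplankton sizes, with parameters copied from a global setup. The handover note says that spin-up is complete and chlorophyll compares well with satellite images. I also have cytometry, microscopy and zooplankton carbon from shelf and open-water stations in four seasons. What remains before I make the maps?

The satellite match doesn't tell me who owns the chlorophyll, and that is the whole job. I need to read the grazing routine first. If one low-prey refuge serves all ten grazers, I could be mapping cyanobacteria right up to the beach, with diatoms at the bottom of the ranking. Strong upwelling won't necessarily rescue them. The likely trouble is that the best nutrient competitors also get too much shelter.

So my priority is a threshold that increases with body size. I want little grazers to go on eating at low food levels while big ones hold off long enough for large cells to accumulate.

I'll start by pooling each grazer's prey into F, weighting biomass by size preference. The threshold applies to that pool. It will be T = a·V^0.27 in mmol C/m³, with the grazer's volume V in µm³ and a = 0.012. As a check on my units, 10⁴ µm³ should give about 0.14 and 10⁸ µm³ about 1.7.

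Next comes the surplus, X = max(F − T, 0). Ingestion per unit grazer biomass is then gmax·X/(X + k)·(1 − exp(−ΛX)), with gmax the maximum rate, k the half-saturation constant and Λ fixed at 1 m³/mmol C. I'll share that among prey according to their weighted biomass.

I need three runs that differ in nothing else: a = 0.012, a = 0.025 and a flat threshold as my control. The first is better supported by the scant feeding measurements, and the second should shift biomass toward larger organisms. I won't spend days sweeping flat values or widening the preference kernel, because neither is likely to restore diatoms.

To pick a, I'll set each run beside the station data and examine the shelf-to-ocean pattern of groups, their order through the year, and zooplankton carbon divided by phytoplankton carbon. Other tuning can wait until then.

I should stay cautious, since this scaling is not established experimentally or across regions. I'll count surviving grazer types and see whether the biggest diatoms persist. My note accompanying the maps will say that prey switching and other zooplankton mortality terms remain unexplored.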